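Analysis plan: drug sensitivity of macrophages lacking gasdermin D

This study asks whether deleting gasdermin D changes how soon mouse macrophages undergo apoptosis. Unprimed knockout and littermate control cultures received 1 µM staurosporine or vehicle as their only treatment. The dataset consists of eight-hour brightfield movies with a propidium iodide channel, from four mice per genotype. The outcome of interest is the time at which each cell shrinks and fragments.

Conventional morphological scoring will be used. Shape can conceal apoptosis when gasdermin D-deficient cells receive nigericin, which probably swells them osmotically, making 5 mM ATP preferable for NLRP3 imaging. Findings on this differ among laboratories and should be checked locally if an inflammasome arm is added. These cultures received only staurosporine, so that source of distortion is absent.

A blinded observer will record shrinkage and fragmentation preceding dye uptake as apoptosis, treating subsequent uptake as secondary necrosis. Cumulative apoptotic fractions will be compared between genotypes, with each mouse as one replicate.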